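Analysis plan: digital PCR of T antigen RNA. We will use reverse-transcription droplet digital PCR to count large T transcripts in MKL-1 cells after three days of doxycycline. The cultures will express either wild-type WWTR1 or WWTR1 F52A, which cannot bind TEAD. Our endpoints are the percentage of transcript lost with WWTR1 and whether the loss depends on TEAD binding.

Positive droplets reflect the transcripts each culture contains, including any extra ones caused by a control construct. F52A elevates T antigen RNA in MKL-1, so even exact counts overstate the wild-type reduction when F52A is the denominator.

We will therefore induce GFP from the same vector in parallel. After normalizing copies to a reference transcript, we will calculate percentage change as 100 × (construct/GFP − 1) for each construct. We will report the wild-type value as the effect, and conclude that it needs TEAD binding if only wild type shows a decrease.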